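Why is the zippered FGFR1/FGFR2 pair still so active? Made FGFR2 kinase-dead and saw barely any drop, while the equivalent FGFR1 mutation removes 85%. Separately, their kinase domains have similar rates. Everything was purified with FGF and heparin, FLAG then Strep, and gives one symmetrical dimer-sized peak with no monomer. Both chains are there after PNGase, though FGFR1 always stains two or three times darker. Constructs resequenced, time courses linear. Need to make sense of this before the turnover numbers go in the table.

My best bet is that your prep contains FGFR1 homodimers, which can persist despite a zipper and both affinity steps. Similar-sized chains should stain about equally after PNGase, and a two- or threefold excess with no monomer implies that a third to half of the dimers are FGFR1/FGFR1, which gel filtration wouldn't resolve. At equal rates, FGFR1 would then supply 67 to 75% of the activity, explaining much of your result. Hold the turnover numbers for now.

There are three possibilities, likeliest first:

- Homodimers were carried through both columns. FGF and heparin can bridge receptors, letting an FGFR1 pair travel with tagged FGFR2. Purify without either, wash with about 500 mM NaCl, and add them back for the assay. Reducing FGFR1 expression should also help.
- The chains exchange partners after capture. Suspect this if freshly repurified material becomes mixed again on standing, and use a tighter or disulfide-locked heterospecific zipper.
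- The pair really is asymmetric, with FGFR1 doing most of the catalysis and FGFR2 activating it even when dead. Similar isolated kinase rates don't exclude this, but you need a verified 1:1 complex to claim it.

The quickest test is to rebind an aliquot through the FGFR2 tag in high salt, using excess fresh resin. Blot and assay the input, flow-through and eluate in matched buffer. Active FGFR1 without FGFR2 in the flow-through points to homodimers. Run FGFR1 alone as a control for sticking. If everything binds and the ratio stays put, check the staining by quantitative mass spectrometry or against known amounts of each chain.

Then compare wild type, both single mutants and the double kinase-dead, which reveals any contaminating kinase. Measure the chain ratio in every prep, since differing homodimer content could mask the FGFR2 mutant's drop. Equal, independent subunits should each account for about half.

If you can't clean it up in time, report apparent turnover per total kinase chain, give the measured ratio and label it a mixed preparation. The true heterodimer rate could be higher or lower. To estimate it, assay FGFR1 homodimers under matched conditions. If only these two dimers are present, a calibrated FGFR1:FGFR2 molar ratio R gives the heterodimer fraction f = 2/(R + 1). Assuming they act independently, k_hetero = [k_observed − (1 − f) × k_homo]/f, with all rates per dimer. Propagate the error in f, and confirm with a clean prep.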